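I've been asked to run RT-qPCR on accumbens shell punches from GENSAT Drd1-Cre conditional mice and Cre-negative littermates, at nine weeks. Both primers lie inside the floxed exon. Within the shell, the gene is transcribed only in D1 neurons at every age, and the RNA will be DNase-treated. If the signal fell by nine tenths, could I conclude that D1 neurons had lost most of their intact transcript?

Truncated messages are the obvious worry, but my primers can't amplify anything lacking the exon.

More interesting is that I'm assigning a pooled change to one cell type on a driver's say-so. Markers can be shared with other lineages, whose losses then get booked to the target. This driver can take a floxed mRNA out of most shell D2 neurons, perhaps because they express Cre when young.

For that to contribute to my drop, though, D2 cells must have some transcript to lose. They never transcribe this gene, so recombination there would subtract nothing.

I'll normalize to reference genes as usual, compare with the littermates, and read such a fall as loss from D1 neurons.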